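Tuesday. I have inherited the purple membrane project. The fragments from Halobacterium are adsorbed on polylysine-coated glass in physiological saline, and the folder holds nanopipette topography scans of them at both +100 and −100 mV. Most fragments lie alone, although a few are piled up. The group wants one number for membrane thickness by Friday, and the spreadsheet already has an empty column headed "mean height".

I'll leave that column empty. Membrane and coating differ in charge, and the pipette hovers highest over nearly neutral surfaces, dropping closer for either sign. Averaging polarities therefore keeps an offset. Their difference is useful, but as a nearly linear measure of charge contrast.

I need a step between identically charged faces. The piles might serve, although fragments can land either way up, so I'll accept only steps that vanish when I subtract the aligned scans. Failing that, I'll model both standoffs or book atomic force microscopy at about 100 pN.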